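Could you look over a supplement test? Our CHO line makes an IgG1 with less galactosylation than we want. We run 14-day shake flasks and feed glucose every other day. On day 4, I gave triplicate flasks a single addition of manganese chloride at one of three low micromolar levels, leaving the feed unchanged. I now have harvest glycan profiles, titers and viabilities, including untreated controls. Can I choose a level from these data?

Yes, you can read this as an ordinary dose response.

I would hesitate if you had added a sugar precursor. Galactose or fucose can appear inactive when spiked on top of full glucose, yet work when it replaces a substantial share of each sugar feed, so a negative spike deserves that retest. Whether ratio, dose or timing explains this is unsettled, and labs disagree, so compare both regimens if you try sugars later.

Your additive, however, is manganese. It acts at trace levels as a cofactor for galactosyltransferase, and its share of the fed sugar is irrelevant. A bolus is a fair test.

1. Calculate the galactosylated percentage of glycans in each flask.
2. Compare each level with the untreated controls, taking replicate scatter into account.
3. Check titer, viability and high-mannose glycans for unwanted changes.
4. Take the lowest level that gives the increase you need at acceptable titer.
5. Confirm it with your production line in a pH-controlled bioreactor.

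If the response is flat, report no effect over that range. Keep your glucose feed as it is.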